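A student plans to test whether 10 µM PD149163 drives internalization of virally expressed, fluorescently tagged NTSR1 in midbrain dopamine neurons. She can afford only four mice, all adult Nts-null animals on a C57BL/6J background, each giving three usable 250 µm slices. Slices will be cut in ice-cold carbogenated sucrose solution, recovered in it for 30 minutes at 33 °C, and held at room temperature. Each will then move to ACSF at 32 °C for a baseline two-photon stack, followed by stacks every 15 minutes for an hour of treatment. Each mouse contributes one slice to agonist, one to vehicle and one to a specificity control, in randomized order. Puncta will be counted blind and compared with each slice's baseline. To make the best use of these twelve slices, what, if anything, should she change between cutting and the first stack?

An internalization assay needs receptors on the surface when it begins, so the thing to examine is whether preparing the slices could drive them inside early. Cutting depolarizes and injures neurons, releasing stored peptides, and the midbrain normally receives plenty of neurotensin. During recovery at 33 °C, when endocytosis can proceed, that peptide could internalize NTSR1. The baseline would then already be full of puncta, leaving little for the agonist to do.

This reasoning might tempt us to add an antagonist to the cutting and holding solutions, until we look at the genotype. These mice are Nts-null, so they have no neurotensin to release. An antagonist would be guarding against an absent ligand, and any that lingered in the tissue could blunt the response to PD149163. With only four agonist slices, that would be an expensive mistake.

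Puncta can still arise without a ligand. A virally expressed receptor may accumulate inside cells or cycle on its own, and warming from room temperature to 32 °C will speed that traffic. However, each slice's baseline accounts for what was already there, and the vehicle slice from the same mouse experiences the same warming and laser exposure. Blind counting keeps expectation from deciding which faint spots qualify.

Next consider the wait. With over an hour of imaging per slice, the third will be held at least two hours longer than the first. Healthy, oxygenated slices generally tolerate that at room temperature, and randomizing the order keeps slice age from being built into any treatment. The brief warm recovery also serves a purpose, letting cells restore their ion gradients while the low sodium limits swelling, so dropping it would risk tissue health for little gain.

Four mice remain four biological replicates, which means a subtle effect could be missed, but comparing all three treatments within each animal already uses them efficiently. We can be reasonably confident that the preparation is sound. She should change nothing between cutting and the first stack.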